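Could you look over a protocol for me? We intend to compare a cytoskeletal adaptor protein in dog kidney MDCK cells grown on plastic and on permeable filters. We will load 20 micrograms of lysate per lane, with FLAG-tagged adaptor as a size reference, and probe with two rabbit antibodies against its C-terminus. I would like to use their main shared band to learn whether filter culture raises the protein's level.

A shared band beside a tagged reference can still belong to another protein. That is probably true of the 50 kDa signal on Cfdp1 blots, though the case rests on one knockdown line, judged by eye, and may not carry over to your adaptor.

Add an N-terminal antibody. Deplete the adaptor with siRNA, verify this by RT-qPCR, and probe equal loads of control and depleted lysate with all three antibodies, checking total protein staining. Examine every band, however weak. Compare your cultures using whichever band fades with all three, and postpone the comparison if none does.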